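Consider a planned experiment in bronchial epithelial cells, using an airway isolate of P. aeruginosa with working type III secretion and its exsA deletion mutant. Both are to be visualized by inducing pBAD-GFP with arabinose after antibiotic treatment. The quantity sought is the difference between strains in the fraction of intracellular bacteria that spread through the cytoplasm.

A hasty subtraction would treat the fraction seen under one label as a property of the strain alone.

Let W and N be the spreading fractions of unlabeled wild type and mutant. The target is D = W − N. If labeling multiplies wild-type spread by k and the mutant remains vacuolar, N is near zero and the measured difference is approximately kD. Sharing the label does not cancel k, because the mutant has no spread to reduce.

In PAO1, arabinose with pBAD-GFP diminishes secretion in broth, and fewer bacteria show spread in corneal cells than with a type III secretion promoter reporter. Thus k is probably below one there. The airway system may behave likewise. Killing rates cannot supply k, since PAO1 kills similarly under both labels.

The reporter needs no arabinose, but it changes the denominator: it measures spreading reporter-positive bacteria divided by all intracellular reporter-positive bacteria. This fraction could exceed W.

Use the reporter for the airway isolate as a precaution. Keep pBAD-GFP for the mutant, which cannot activate it, and present the isolate's fraction as conditional on expression of the secretion system.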